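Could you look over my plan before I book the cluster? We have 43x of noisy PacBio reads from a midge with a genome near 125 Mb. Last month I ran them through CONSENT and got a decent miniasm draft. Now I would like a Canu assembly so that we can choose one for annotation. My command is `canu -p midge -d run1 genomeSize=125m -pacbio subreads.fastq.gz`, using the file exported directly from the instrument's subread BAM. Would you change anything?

Submit it as written. Moving from a CONSENT and miniasm workflow to Canu becomes risky when the corrected reads are carried over and Canu's correction is switched off, which can leave a genome this large fragmented and incomplete. Your input comes straight from the subread BAM, and your command lets Canu correct, trim and assemble it. The earlier CONSENT run has no bearing on this job.

Once it starts, check in Canu's report that the loaded coverage is about what you expect. When it finishes, polish the contigs with the subreads, and polish the miniasm draft as well so that the comparison is fair.

For each assembly, compare total length and the length in contigs over 50 kb with 125 Mb. Assess base accuracy and gene completeness, since you intend to annotate, and add NGA50 and misassembly counts if a close reference exists. Either assembler may come out ahead, so let those measurements decide.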